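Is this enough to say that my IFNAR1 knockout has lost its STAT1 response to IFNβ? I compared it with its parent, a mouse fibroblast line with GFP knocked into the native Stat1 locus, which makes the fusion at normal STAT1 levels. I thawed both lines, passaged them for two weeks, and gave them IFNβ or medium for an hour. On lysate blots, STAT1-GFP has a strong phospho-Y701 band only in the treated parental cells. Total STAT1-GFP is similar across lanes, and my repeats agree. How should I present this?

Yes, the straightforward reading is right. Tagged STAT1 calls for extra care when it is transiently overexpressed, because in some systems the excess protein becomes phosphorylated on Y701 even without the receptor. That can shrink the apparent induction and hide a defect. Your fusion is made from the native locus at normal abundance, so that cause is absent, and your untreated and knockout lanes are clean. There is no plasmid to titrate and no reason to redesign the experiment.

Quantify the bands from unsaturated exposures, and divide phospho-Y701 by total STAT1-GFP for each lane. Plot those ratios for all four conditions, showing each independent repeat, next to a representative blot. If the untreated signal is measurable, also give the treated ratio divided by the untreated ratio for each line. If it is indistinguishable from the membrane background, report it as undetected, since dividing by nearly zero gives an unstable number.

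You can then state that IFNβ-induced STAT1 phosphorylation is undetectable in the knockout under your conditions.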